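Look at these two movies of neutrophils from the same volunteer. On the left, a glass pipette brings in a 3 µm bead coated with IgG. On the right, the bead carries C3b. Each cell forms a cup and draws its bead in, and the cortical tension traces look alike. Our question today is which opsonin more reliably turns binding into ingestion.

These movies show how a cell eats. To learn how often, let go of it, because in suspension many bound C3b beads remain outside, a weakness that pipette feeding conceals.

So shake cells with fluorescent beads, matching opsonin density and stopping before uptake levels off. Cool the sample and quench the outside beads in half of it. Average the fluorescence over every neutrophil and subtract background, giving Q with quencher and U without. Call the fraction of signal left on quenched free beads r. Whichever opsonin gives the larger (Q/U − r)/(1 − r) within a donor internalizes better.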